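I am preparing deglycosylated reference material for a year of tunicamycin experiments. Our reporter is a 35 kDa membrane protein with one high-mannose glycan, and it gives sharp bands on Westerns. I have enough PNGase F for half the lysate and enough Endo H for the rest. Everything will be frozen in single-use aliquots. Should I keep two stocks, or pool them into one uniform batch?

Repeated thawing would be the usual concern over a year, but your aliquots take care of that. What catches my eye is the mixing of two almost identical molecules to mark one position. A tiny mass difference doesn't make them travel together, since detergent coating, charge and shape all contribute to speed.

Half your reporter would have no sugar, and half would keep the GlcNAc that Endo H leaves behind. The pool could give a doublet or a thick band centred too high. You might then suspect degradation, or doubt a properly unglycosylated band in your treated cells.

Keep two stocks. Although that GlcNAc is only about 0.6% of the mass, the Endo H product can run noticeably above the PNGase F product. The evidence is limited to one protein, and factors other than weight probably contribute, perhaps including the aspartate that PNGase F creates. Before freezing, digest both halves fully and run them next to each other as narrow bands of matched strength. Repeat this once. A consistent gap would give you a pair of standards for checking single-sugar resolution all year.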